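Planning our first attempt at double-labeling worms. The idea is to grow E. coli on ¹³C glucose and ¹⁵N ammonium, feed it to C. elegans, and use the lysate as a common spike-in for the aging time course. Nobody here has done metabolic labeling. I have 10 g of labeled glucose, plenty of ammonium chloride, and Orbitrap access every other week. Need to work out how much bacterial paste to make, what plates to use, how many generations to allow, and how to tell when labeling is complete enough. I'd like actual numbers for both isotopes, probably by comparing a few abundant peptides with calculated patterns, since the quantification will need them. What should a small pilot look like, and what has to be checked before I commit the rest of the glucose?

I'd spend 1 g of glucose on the pilot, which should give roughly 1.5 g of wet paste.

- Grow a prototroph such as MG1655 (OP50 needs uracil) in 250 mL M9 with 4 g/L ¹³C glucose and 1 g/L ¹⁵NH₄Cl, using a tiny minimal-medium inoculum.
- Spread concentrated bacteria on peptone-free NGM made with agarose, keeping the cholesterol.
- Start with a few hundred bleached L1s, transfer about 2,000 progeny, and sample both generations as adults. Two generations usually suffice if they never starve.
- Grow a ¹⁵N-only batch alongside, using ordinary glucose.

Run the bacteria, both generations and unlabeled worms in one Orbitrap session at 120,000 resolution or higher. Fit 10 to 20 abundant, worm-specific peptides. Calculate their patterns with a direct centroid calculator such as emass, since MATLAB's isotopicdist can misplace peaks by several ppm near full enrichment. Carbon and nitrogen shortfalls look nearly identical in the envelope, and fitting both together takes 1 ppm accuracy, so get nitrogen from the ¹⁵N-only worms, then fix it while fitting carbon. Resolving the two isotopes in immonium ions provides a cross-check.

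Commit the rest when both enrichments plateau around 98% or better, the worms develop normally, and your software correctly quantifies a 1:1 light/heavy mix. If it struggles, ¹⁵N alone is cheaper and better supported.

Scale up from protein yield per gram of paste, allowing 50% extra. Make one aliquoted pool, including older worms so that age-specific proteins have heavy partners.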